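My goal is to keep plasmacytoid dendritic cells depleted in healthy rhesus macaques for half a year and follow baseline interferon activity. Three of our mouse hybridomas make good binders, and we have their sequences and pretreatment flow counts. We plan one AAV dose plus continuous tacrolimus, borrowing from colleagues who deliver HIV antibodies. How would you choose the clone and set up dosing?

Adding immunosuppression by default is understandable, but it disturbs the immune system you want to measure. It may also be unnecessary. Your colleagues' antibodies probably carry heavy somatic mutation, which correlates with anti-drug antibodies (ADA), whereas a plain mouse-rhesus chimera can keep working for many months unaided.

Take the good binder nearest its own germline and leave its variable domains alone. Attach rhesus constant regions, with a tagged IgG1 heavy chain carrying the LS half-life substitutions. Use a CMV enhancer/chicken beta-actin promoter, furin-P2A between the chains, and three miR-142 target sites in the 3′ untranslated region.

After confirming binding to each animal's allotypes, dose a few AAV9-seronegative macaques with AAV9 at 3 × 10^12 genome copies/kg over six muscle sites. Omit tacrolimus.

A modest ADA bump during the second month is acceptable. Escalate if it comes with plunging antibody levels and recovering cells. Stain for the tag to exclude receptor masking.

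Experience so far covers only one NK cell target, so follow these animals for all six months before expanding.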